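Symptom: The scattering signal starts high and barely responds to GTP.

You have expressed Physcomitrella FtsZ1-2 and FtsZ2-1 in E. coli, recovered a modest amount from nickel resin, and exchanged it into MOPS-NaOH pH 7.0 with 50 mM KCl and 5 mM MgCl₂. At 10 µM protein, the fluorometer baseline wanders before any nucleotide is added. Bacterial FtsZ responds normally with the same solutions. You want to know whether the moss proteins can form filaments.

Most people would first raise the KCl, or nudge the pH towards that of the stroma. Neither is a good remedy. These isoforms aggregate near neutrality, additional potassium salt precipitates them, and sodium from NaOH reduces their activity. Bacterial FtsZ tolerates your buffer, so it cannot reveal the fault. **You need to work about three pH units higher, without sodium.**

1. Check the constructs. Use a removable His₆-SUMO tag at the N-terminus, with 86 residues trimmed from the start of FtsZ1-2 or 42 from FtsZ2-1. Autoinduce at 22–25 °C.
2. Start again from cells. Break them in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, and remain alkaline throughout. Set the pH with KOH. Stabilize the protein with 0.5 mM GDP during protease treatment.
3. Test before dialysing the batch. It is unclear which isoform prefers pH 9.5 with 150 mM KCl and which prefers pH 10.5 with 50 mM KCl. Exchange a little into each, centrifuge, and assay the supernatants.
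4. Fill the cuvette with 7.5 µM protein in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Take a 350 nm baseline at 25 °C, then add 5 mM GTP.
5. Be patient. Expect a lag followed by a rise, with no disassembly within ten minutes. Trying to hurry it with acid or potassium brings the precipitate back.
6. Look at the product after 5–10 minutes. Without removing glycerol, leave it on a grid for 30 seconds, give three water washes, and stain with 2% uranyl acetate. Expect straight bundles from FtsZ1-2, thinner and mostly curved filaments from FtsZ2-1, and no filaments without GTP.

This remedy has only qualitative support, for these two tag-free proteins. Try other constructs in small amounts first, and do not treat the rates as physiological.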